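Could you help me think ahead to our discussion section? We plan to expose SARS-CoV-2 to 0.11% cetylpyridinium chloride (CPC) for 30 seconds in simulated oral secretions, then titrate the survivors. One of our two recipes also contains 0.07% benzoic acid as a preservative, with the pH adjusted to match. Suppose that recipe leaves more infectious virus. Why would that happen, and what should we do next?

You should expect that outcome, because benzoate by itself is enough to reduce CPC's killing of this virus under your conditions. The reason is unsettled. A likely explanation is that benzoate binds CPC and makes it form micelles at a lower concentration, leaving fewer free molecules to attack the envelope. Your infectivity titers cannot prove that.

Make plain 0.11% CPC your reference, and run CPC plus benzoic acid beside it. Give any other proposed excipient its own tube with CPC, holding pH, soil and timing constant. If you use citric acid, expect no detectable penalty at 0.12%. For each tube, subtract the surviving log10 titer from the untreated control's, and shorten the exposure if both tubes in a comparison fall below detection.

Don't let a complete rinse stand in for the reference. One containing benzoate can deliver roughly 3 log10 where even 0.07% CPC alone exceeds 5.

In the paper, state the suppression as a finding, offer micelle formation as a hypothesis, and take CPC's potency from the unpreserved solution.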